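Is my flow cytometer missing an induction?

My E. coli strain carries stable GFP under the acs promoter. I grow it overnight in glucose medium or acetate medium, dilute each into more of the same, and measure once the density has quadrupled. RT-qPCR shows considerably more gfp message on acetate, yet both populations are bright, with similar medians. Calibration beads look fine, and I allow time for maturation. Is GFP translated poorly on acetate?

Your glucose cells may still be glowing from the night before. E. coli excretes acetate on glucose and turns on acs to scavenge it as the sugar runs out. Your control overnight could thus hold as much GFP as the acetate overnight, or more. Fresh glucose soon lowers the message, but GFP only halves with each doubling. Keeping the media matched doesn't stop that, and a negative check for stationary-phase transcripts wouldn't exclude it.

I can't establish this from your description, so run both overnights through the cytometer. Subtract autofluorescence, allow for cell size, and divide by the signal from cells kept exponential on glucose. Call the acetate value T and the glucose value C. With a quarter of the biomass inherited and a steady mRNA ratio r, expect a fluorescence ratio near (0.25T + 0.75r) / (0.25C + 0.75). Different growth rates make this approximate.

Then keep the cultures exponential for at least log2[(C − 1)/0.1] doublings, which brings the control's inherited excess down to 10%. If the control dims and the populations separate, carryover was hiding the induction. Otherwise, investigate translation.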